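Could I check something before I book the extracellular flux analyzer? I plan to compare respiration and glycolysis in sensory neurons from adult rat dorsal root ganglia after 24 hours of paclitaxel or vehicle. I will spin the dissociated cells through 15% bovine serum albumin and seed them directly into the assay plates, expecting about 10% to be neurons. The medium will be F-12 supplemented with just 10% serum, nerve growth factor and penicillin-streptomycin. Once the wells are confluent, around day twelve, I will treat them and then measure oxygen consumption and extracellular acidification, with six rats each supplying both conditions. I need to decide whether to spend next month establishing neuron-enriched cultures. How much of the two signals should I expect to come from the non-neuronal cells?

Let's start with what will make those wells confluent. Adult sensory neurons don't divide, whereas satellite glia, Schwann cells and fibroblasts can, and we are giving them twelve days in serum without an antimitotic. The albumin spin removes myelin and some small cells, but our 10% estimate already allows for that.

For illustration, suppose we seed 10 neurons and 90 other cells. Three doublings give 90 × 8 = 720 non-neuronal cells, leaving neurons at 10/730, or about 1.4%, even if they all survive.

Could neuronal size rescue us? These are large cells with extensive neurites, so counts will understate their contribution. If each respires ten times as much as a neighbor, the non-neuronal share is still 720/(720 + 100), or 88%. Even at thirty times, it is 720/(720 + 300), or 71%. Acidification is unlikely to be better, since cultured glia and fibroblasts are quite glycolytic and also contribute respiratory carbon dioxide.

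Might that background cancel between conditions? Pairing removes differences between rats, but paclitaxel acts on the other cells too. Confluence may soften its antimitotic effect without sparing their microtubules. We could therefore see a reproducible fall with healthy neurons, or miss real injury: halving a 12% neuronal contribution changes the total by only 0.5 × 12% = 6%. Normalizing to protein would not tell us which cells changed.

We should expect most of both signals to be non-neuronal, roughly 70 to 90% or more of oxygen consumption and probably a greater share of acidification. We can be confident about that dominance, although the percentages rest on assumed rates.

Let's spend next month on enrichment before booking. We should assay within a few days of plating to limit regrowth, and count neurons and other cells in stained assay wells to confirm that the enrichment lasted.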